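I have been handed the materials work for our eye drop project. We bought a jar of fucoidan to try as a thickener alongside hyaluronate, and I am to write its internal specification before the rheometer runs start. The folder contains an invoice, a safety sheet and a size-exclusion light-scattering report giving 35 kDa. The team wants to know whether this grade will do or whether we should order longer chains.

Writing "fucoidan, 35 kDa" today would claim an identity that nobody has measured. If the solutions then came out thin, we would blame short chains, although a jar of mostly mannitol should also add little viscosity. Such powder can still produce a respectable size report. I therefore need evidence of fucose and sulfate before anyone cleans it up or formulates it.

I will do infrared first because it is quick. I want to see sulfate at 1210–1260 cm⁻¹ and will be worried if I cannot. I will note possible uronic acids near 1620 cm⁻¹ and give little credit for peaks at 1000–1100 cm⁻¹, which mannitol has too.

For sugars, I will give 10 mg two hours at 120 °C in 2 M trifluoroacetic acid, dry it, redissolve it and filter it. That goes on the anion-exchange system with pulsed amperometric detection, beside an unhydrolyzed aliquot for free sugars. My standards must cover fucose, glucose, mannitol and uronic acids. Mannuronic and guluronic acids matter here because alginate could provide thickening of its own. I need plenty of fucose per gram of powder, as a large share of a tiny sugar total would mean little.

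I will send out for combustion carbon and sulfur, requesting plasma emission if sulfur is only a trace. Taking residues as six-carbon and all sulfur as bound sulfate, I get sulfates per sugar from 2.25 × (%S/%C). I have no validated pass mark, so I will try to borrow verified fucoidan for comparison.

If all three methods support the label, I can interpret the size, though the rheometer must still show whether it thickens. If other components dominate, I will specify a mixture. If fucose or sulfate is missing, I will reorder without wasting time on dialysis.

For now, my entry reads "sold as fucoidan, identity unverified," with the lot number and concentrations in mg/mL only. The specification will require composition data for every future lot.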